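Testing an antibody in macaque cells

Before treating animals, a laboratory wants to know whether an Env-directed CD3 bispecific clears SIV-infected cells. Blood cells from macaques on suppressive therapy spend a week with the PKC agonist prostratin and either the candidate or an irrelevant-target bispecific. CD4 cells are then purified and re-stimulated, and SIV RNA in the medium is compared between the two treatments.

Add vehicle and prostratin-only cultures for every animal, and re-stimulate both. A PKC agonist alone can lower the later RNA response, leaving little for a bispecific to remove, even against a matched control. Divide prostratin-only RNA by vehicle RNA and flag drops beyond replicate variation, fixing the rule before viewing the candidate's results. Report all animals, together and grouped by flag. In flagged animals, no difference between bispecifics is inconclusive about killing. The evidence is limited and comes from human cells, so these arms also check whether it applies to macaques.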